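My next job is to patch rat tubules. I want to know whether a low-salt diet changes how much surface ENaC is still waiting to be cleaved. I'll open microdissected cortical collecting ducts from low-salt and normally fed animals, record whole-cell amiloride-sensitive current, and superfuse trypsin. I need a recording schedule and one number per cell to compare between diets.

My instinct is to wait for a steady current and divide by baseline, but that goes wrong in mouse tubules. There, a response to 20 µg/ml trypsin usually peaks within 3–5 minutes and then fades, so a late reading underestimates it. Mouse late connecting tubule and initial collecting duct currents also climb without enzyme, inflating the ratio. In rats, these are risks to check, and I can't simply borrow the mouse timing.

1. I'll start with the step that decides everything else. For each diet, I'll follow a few cells in 20 µg/ml trypsin and a few given a mock exchange for 10–15 minutes. I need to see when any response peaks, whether it holds, and whether the mocks move.

2. I'll put 2 µg/ml soybean trypsin inhibitor in every trypsin-free bath solution to guard against contamination.

3. Throughout each recording, I'll wash out and reapply 4 µM amiloride, getting an amiloride-sensitive current, ΔI, for every cycle. The switch to trypsin or mock solution will be time zero.

4. If the response peaks and falls, I'll fix one early reading time, t, for both diets. A peak within 3–5 minutes means I can use +3 minutes. Otherwise, I'll shift t to suit the rat peak. Each cell then gives R = ΔI(t)/ΔI(−1 minute).

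5. If the mocks drift, I'll run them on the same schedule for each diet and subtract their mean R from each matching treated cell's R. That assumes drift adds equally with and without trypsin.

6. I'll plot treated and mock time courses together, looking for a rise much faster than any drift.

If both diet groups show a sustained plateau and flat mocks, I'll use the ordinary plateau-to-baseline ratio. The first rats go to the long pilot recordings, and I'll fix the analysis before starting the main series.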